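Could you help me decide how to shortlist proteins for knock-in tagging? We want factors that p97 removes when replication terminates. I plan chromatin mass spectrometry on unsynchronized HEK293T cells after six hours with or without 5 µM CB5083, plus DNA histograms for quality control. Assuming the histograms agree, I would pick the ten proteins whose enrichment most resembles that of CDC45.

Six hours of CB5083 in unsynchronized cells is the detail that affects your shortlist. That exposure leaves histograms looking normal while replication slows sharply. Your CDC45 benchmark will probably include stalled forks, so proteins that track it need not be termination substrates.

Alongside the proteomics dishes, label cells for 25 minutes with 10 µM EdU, wash, and start drug or vehicle. Collect at the start, at your six-hour harvest and at about eight hours. For the undivided EdU-positive population, compare the change in (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Expect controls to finish while treated cells remain in early to mid S. That gap tells you how different the replication histories of your samples are.

Then add a U2OS comparison using 50 nM LRR1 siRNA or control siRNA for 72 hours. In that line, depletion holds CDC45 on G2 chromatin without lowering EdU incorporation. UBXN7 depletion also works, although retention is weaker than with the drug.

Use the inhibitor data to nominate candidates, and tag first those that also persist on G2 chromatin after depletion.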